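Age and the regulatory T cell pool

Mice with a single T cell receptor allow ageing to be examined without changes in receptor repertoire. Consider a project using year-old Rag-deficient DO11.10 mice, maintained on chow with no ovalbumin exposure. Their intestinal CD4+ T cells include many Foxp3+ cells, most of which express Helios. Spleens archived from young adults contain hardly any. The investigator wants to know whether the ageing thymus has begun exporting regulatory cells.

Compare young and old animals within the same tissue and diet, and stain their thymuses directly. Comparing old intestine with young spleen confuses age with location. Even without ovalbumin, this strain's intestinal Foxp3+ percentage can exceed that of wild type while the thymus has essentially none and the spleen very few. Purified diet reduces this population but does not eliminate it. Its Helios, Neuropilin-1 and DNA demethylation can all appear thymic, so none proves export. Because observations vary between laboratories, begin by checking the intestines of young, untreated mice from the same colony.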